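How can a microtubule be covered in motor proteins and yet appear poorly coated? In cryo-electron microscopy, coverage is often scored from diffraction by the motors' regular spacing. Motors that bind but sway contribute little, because the measurement asks for order as well as presence.

Gels used to find enzymes that cut bacterial walls also ask for two things. The wall must be cut, and enough must escape to leave a clear band. Weak enzymes can be overlooked, probably because crosslinks retain the pieces. In both methods, real positives fall at the second hurdle.

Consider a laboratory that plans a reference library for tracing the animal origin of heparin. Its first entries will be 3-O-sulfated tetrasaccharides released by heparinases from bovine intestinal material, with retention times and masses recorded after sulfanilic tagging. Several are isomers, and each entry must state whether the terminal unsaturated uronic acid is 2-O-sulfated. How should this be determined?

Intact mass cannot locate the group, so some other response must report it, and each added requirement of that response is a way to miss something. The obvious reporter is Δ4,5-glycuronidase, which 2-O-sulfation blocks. A free 2-OH is then the bound motor or the cut wall, and acceptance by the enzyme is the second hurdle. Many of these tetrasaccharides fail it, probably partly because the enzyme favours a 6-O-sulfated neighbour. Resistance would put false sulfates into the library. A gel can be recast with an easier substrate, but here the substrate is the unknown, so the test must change.

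Reserve untagged material, then dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0. Incubate with 20 milliunits of Δ4,5 2-O-sulfatase for 24 hours at room temperature. Relative to an untreated aliquot, a sulfated peak declines while a product 79.96 Da lighter grows at another retention time. Next compare untagged spectra with references of both types, since 2-O-sulfation lowers the maximum near 232 nm by about 2 nm. Enter an assignment as firm only when the two tests agree.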